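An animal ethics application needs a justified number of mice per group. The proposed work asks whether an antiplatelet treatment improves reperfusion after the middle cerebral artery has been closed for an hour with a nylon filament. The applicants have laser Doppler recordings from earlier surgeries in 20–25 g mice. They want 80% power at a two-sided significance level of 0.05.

The number depends on the possible effect, which depends on what the filament leaves behind.

1. Define flow as F = 100 × signal / preocclusion baseline. If controls recover to C and treatment removes a fraction q of their deficit, the expected difference is Δ = q × (100 − C).
2. With standard deviation s, each group needs approximately n = 16 × s² / Δ² mice. A small deficit therefore demands many animals.
3. Bare nylon is chiefly a mechanical barrier. Spontaneous recovery can leave a deficit of only about 15 points, so an affordable experiment may miss an effective treatment.
4. A collagen coating activates platelets and is meant to sustain thrombosis after withdrawal. It can leave a treatable deficit of roughly 60 points. Quadrupling the deficit would cut the calculated n about sixteenfold if q and s stayed constant, which cannot be assumed. Choose the filament before choosing n.
5. To prepare it, cut 6-0 nylon to about 20 mm and finish heat-blunting, marking and disinfection. Dip the insertion end repeatedly in 1 mg/ml fibrillar collagen made for platelet aggregometry, then air-dry.
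6. Calculate load as dry mass gained divided by filament count. Aim for about 5 µg each, equivalent to 100 µg for twenty, and then fix the procedure. Recheck tip diameter, keep the filaments dry, and omit heparin.
7. Since the expected deficits are only preliminary guides, pilot coated and bare filaments of matching diameter with vehicle. Require F below 20, withdraw at 60 minutes, and record for 60 more. Reject failed occlusions and perforations, but never low reflow alone.
8. Inspect collagen activity and load if recovery is almost complete, and reduce the load if mortality is excessive.
9. Insert the pilot's C and s and the smallest worthwhile q into the formulas. Allow for losses and for confirming benefit through neurological scores and swelling-corrected infarct volume at 48 hours.

Skip coating if existing controls already show a reproducible thrombotic deficit, or if the work requires prompt, complete reperfusion.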